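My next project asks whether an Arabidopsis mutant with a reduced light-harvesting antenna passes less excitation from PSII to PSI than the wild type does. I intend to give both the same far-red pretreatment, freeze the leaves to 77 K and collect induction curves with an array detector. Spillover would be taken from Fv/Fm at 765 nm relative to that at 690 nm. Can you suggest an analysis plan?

Variable fluorescence in a PSI channel includes direct PSII emission as well as spillover, and the two rise together. Your genotypes could thus give different ratios simply because PSII contributes different shares of the signal.

A longer wavelength does not guarantee relief. In blue-excited State 1 leaves of several species, Fv/Fm has a minimum around 750 nm, beyond which apparent spillover goes up. This has not been established for antenna mutants, so locate the minimum separately in each genotype.

From the array, extract the Fm spectrum and R = Fv/Fm at 690 nm and at each 10 nm step across 730–780 nm. Start with the channel where R is least, keeping 765 nm as a second reported channel if it reads higher.

Then compute spillover as S = (R/R690 − γ)/(1 − γ), with γ standing for PSII's direct fraction of Fm. Run γ from 0 to 0.20 independently for each genotype, remembering that this is only a working range for 760 nm. The hardest test of your hypothesis pairs a low γ in the mutant with a high γ in the wild type. If that erases the deficit, report it as dependent on the assumed PSII shares.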